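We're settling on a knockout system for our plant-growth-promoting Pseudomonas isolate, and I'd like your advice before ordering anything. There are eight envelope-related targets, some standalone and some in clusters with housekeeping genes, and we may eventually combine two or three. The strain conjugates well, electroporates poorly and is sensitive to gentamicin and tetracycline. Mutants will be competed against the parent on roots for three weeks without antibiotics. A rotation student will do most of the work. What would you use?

I'd make unmarked, in-frame deletions by two-step allelic exchange with pEXG2 or pEX18Gm. These gentamicin/sacB vectors conjugate well, leave no marker to bias competition and let you stack deletions.

- Clone 500 to 800 bp flanks by Gibson assembly. Keep about ten codons at each end, preserving neighbouring genes' promoters and ribosome binding sites.
- Mate from S17-1 and select on about 30 µg/ml gentamicin. Remove the donor with 25 µg/ml Irgasan, after checking that your isolate tolerates it.
- Grow integrants without antibiotic, then plate on salt-free LB with 10% sucrose at 28°C.
- Screen gentamicin-sensitive colonies with primers outside the flanks, sequence, and keep two independent mutants per target.

Allow three weeks per batch, and have the student start with one standalone gene to test sucrose killing. If that is poor, switch to I-SceI resolution with a pEMG-type system carrying suitable markers.

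Envelope mutants can be osmotically sensitive, so if only wild type returns, try sucrose plates with salt. Check orthologues for essentiality before ordering, and use CRISPRi for essential ones.

Upstream of essential genes, as with lbcA before lolB and ipk, even in-frame deletions can fail, possibly by lowering downstream expression. For such targets, also build a gentamicin cassette replacement in pEX18Tc, facing the operon's direction, with its own promoter and no terminator. Leave it in, check downstream transcripts and complement.

To distinguish competitors, order mini-Tn7 fluorescent tags with a removable marker, plus the transposase helper and an FLP plasmid. Swap the colours between parent and mutant to control for tag costs. Mini-Tn7 also provides stable complementation without antibiotics.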